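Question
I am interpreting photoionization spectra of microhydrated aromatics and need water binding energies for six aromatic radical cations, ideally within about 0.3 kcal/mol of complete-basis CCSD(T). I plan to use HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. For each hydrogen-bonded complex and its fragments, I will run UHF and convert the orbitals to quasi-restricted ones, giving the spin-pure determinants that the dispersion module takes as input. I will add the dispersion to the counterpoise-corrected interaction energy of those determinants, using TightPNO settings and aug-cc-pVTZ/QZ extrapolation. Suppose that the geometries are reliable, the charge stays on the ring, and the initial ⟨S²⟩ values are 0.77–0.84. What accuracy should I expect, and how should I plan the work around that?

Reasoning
Your binding energy is a small difference between large totals, so what matters is which errors survive each subtraction. UHF first gives variationally optimized orbitals for the complex and the bare cation. With ⟨S²⟩ at 0.77–0.84, contamination is modest, and with the charge on the ring, a change of electronic state is an unlikely problem.

The quasi-restricted conversion then removes spin polarization without reoptimizing the orbitals. Each resulting determinant is spin-pure, but lies above the corresponding ROHF minimum. Water alone pays no such penalty, while the cation pays one that can change when water perturbs its spin density. That difference goes straight into your binding energy. In full coupled cluster, single excitations largely repair an unrelaxed reference, but HFLD keeps only the dispersion part of the correlation, so the repair is missing. Modest contamination does not guarantee cancellation to 0.3 kcal/mol.

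Could the later steps remove this error? Counterpoise correction and extrapolation address the basis, and TightPNO addresses local truncation. They should leave small residuals, but they converge on the same unrelaxed reference.

Replacing that reference also leaves a second problem. Hartree–Fock overestimates the dipole of water by roughly 7% and underestimates its polarizability. These errors oppose each other, but for a charged hydrogen bond worth 10–20 kcal/mol, their remainder could easily exceed your tolerance, and adding dispersion does not systematically correct it.

I would budget for errors around 1 kcal/mol as written, with larger outliers possible and no dependable sign. That size is an estimate, though I am fairly confident that you cannot assume 0.3 across all six.

Keep the quasi-restricted orbitals for the dispersion calculation, but take the counterpoise-corrected mean-field interaction energy from the UHF calculations you already have. Then compare the least and most contaminated complexes with basis-extrapolated CCSD(T), using a tightly converged local version if necessary. If both agree within your target, use the corrected HFLD for the other four. Otherwise, run coupled cluster on all six.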